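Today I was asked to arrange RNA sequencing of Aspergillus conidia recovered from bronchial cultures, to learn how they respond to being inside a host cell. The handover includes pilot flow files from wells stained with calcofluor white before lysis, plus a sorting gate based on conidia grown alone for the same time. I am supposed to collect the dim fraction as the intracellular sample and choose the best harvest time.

My whole interpretation would depend on dim meaning inside. Yet epithelial cells can quiet conidia they have not engulfed, and these can stain poorly even with full access to dye. The conidia grown alone never experienced that influence. I could end up sequencing mostly suppressed surface conidia and calling their profile an intracellular response.

Before booking the sorter, I will locate them directly. I will add prelabeled conidia at a fixed serum concentration, fix wells at each candidate harvest, and stain with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes. Using confocal stacks through the entire monolayer, I will call a conidium internal only when the host boundary surrounds it in three dimensions. I need 100–200 cell-associated conidia per well, three wells, and three independent runs, expressed as 100 × internal / (internal + surface-bound).

The artifact is not established for every line, so our gate may yet pass. It must separate distinct populations and track the imaging, including before appreciable entry begins. Otherwise I will try antibody labeling of external conidia and hold it to the same test.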